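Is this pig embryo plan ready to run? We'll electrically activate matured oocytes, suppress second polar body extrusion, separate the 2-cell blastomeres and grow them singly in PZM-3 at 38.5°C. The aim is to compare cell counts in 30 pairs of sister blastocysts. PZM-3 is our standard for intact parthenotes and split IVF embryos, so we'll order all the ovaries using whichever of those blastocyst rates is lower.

**Best answer:** Choosing the lower rate looks conservative, but it treats the worse of two single manipulations as the worst that both together can do. There is no such floor. Living material may withstand each of two insults under conditions where it cannot withstand the pair.

Your two are parthenogenesis and blastomere separation, and neither record includes both. If they interact badly in PZM-3, your estimate will be too high, and you could use every ovary without approaching 30 complete pairs.

For pigs this is only a suspicion. It comes from mice, where KSOM(aa) can support intact parthenotes and split fertilized embryos while largely failing split parthenotes. That observation is from one laboratory and its cause is unknown. Mouse workers should begin with SAGE 1-Step or a similar commercial single-step human IVF medium, but its suitability for your embryos would need testing.

Hold the full order until you have run a pilot on split pig parthenotes. Put about 25 pairs in PZM-3 and 25 in each alternative, such as another porcine medium and SAGE, sharing activation batches and including intact controls. Tally pairs with two, one or no blastocysts. If PZM-3 performs well, keep it. Whichever medium you pick, base the order on a lower confidence bound for its yield of complete parthenote pairs.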